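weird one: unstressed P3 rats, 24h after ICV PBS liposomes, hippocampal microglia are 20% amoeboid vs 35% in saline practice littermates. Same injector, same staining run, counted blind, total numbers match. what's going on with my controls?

My best bet is the liposomes themselves. Microglia engulf them even without clodronate, and in rats this young that may lower the amoeboid fraction without changing numbers.

The saline group could also be raised by rougher practice injections or endotoxin in bench saline or dye. Check the notes and look for amoeboid cells clustering near the track. Next is sampling, since amoeboid cells are patchy at P3, especially near white matter. Compare matched levels and plot each pup.

To settle it, split two or three litters between uninjected, fresh endotoxin-free PBS and PBS liposomes, in randomized order, and compare at 24 hours. If all three match, blame the practice session or chance. If only liposomes differ, they have their own effect.

Either way, keep them as your clodronate control, with PBS and uninjected groups alongside. If you add stress, run all four treatments under both rearing conditions, since clodronate might otherwise seem to prevent a stress deficit that the liposomes or injection helped create.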